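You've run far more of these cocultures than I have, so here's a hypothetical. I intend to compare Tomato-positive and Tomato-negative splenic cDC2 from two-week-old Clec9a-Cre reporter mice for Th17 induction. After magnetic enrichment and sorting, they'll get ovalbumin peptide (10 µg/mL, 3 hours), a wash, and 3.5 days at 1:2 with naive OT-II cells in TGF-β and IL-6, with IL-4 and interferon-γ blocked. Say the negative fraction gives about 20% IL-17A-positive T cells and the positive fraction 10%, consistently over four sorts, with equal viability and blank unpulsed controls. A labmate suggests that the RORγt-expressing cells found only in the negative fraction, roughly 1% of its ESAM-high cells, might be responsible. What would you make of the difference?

I'd first work out how many of the suspect cells reach a well. At 1% of the ESAM-high subset, they are at most 1% of the negative fraction, or one per 200 T cells. To raise IL-17A positivity from 10% to 20%, they would have to match the output supported by all the other presenting cells, making them roughly a hundred times as effective per cell.

Could they do that through a soluble factor? Rare cells can, but TGF-β and IL-6 are already supplied, and IL-4 and interferon-γ are blocked, which reduces their leverage. Expressing RORγt does not itself make a cell a strong Th17 inducer. Their own IL-17 would not count within a proper T-cell gate either. I think they are an unlikely explanation.

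I'd also wonder whether the fractions contain different proportions of ESAM-high and ESAM-low cDC2. That could involve enough cells to contribute, but it would explain the difference between fractions without invalidating it.

My reading is that Tomato-negative cDC2 support about twice the frequency of IL-17A-positive T cells under these polarising conditions, most likely as a property of the bulk population. I wouldn't yet attribute that to ancestry itself. I'd next compare ESAM-matched fractions and track T-cell division. Removing the RORγt-positive cells with a suitable reporter would answer your labmate directly, but I'd expect the difference to remain.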